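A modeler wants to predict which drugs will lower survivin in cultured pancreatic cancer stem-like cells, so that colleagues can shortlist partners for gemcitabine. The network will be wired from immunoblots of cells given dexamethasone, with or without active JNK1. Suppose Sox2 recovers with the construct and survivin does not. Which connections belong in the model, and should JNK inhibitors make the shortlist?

Most people would first draw one JNK node and delete its connection to survivin. To see why that fails, approximate an output as

Y = c + aJ1 + bJ2,

where J1 and J2 are the isoforms' activities. Treatment reduces them by d1 and d2 and contributes an effect q through other routes:

ΔY = −a·d1 − b·d2 + q.

Restoring JNK1 removes only the first term, leaving −b·d2 + q. Calling this remainder another pathway assumes that b is zero, which the rescue never measured.

To separate a from b, change one isoform at a time. Knock down JNK1 and JNK2 individually in untreated cells, include nontargeting siRNA, and blot both isoforms, Sox2 and survivin. In these cells, a dominates for Sox2 and b dominates for survivin. That leaves q undetermined, and active JNK2 during treatment is the first thing to try for resolving it.

The shortlist need not wait for q, because SP600125 and AS602801, which inhibit the JNK family, each lower survivin in these cultures. Connect JNK1 to Sox2 and JNK2 to survivin, weight the connections from the knockdowns, and shortlist both inhibitors.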